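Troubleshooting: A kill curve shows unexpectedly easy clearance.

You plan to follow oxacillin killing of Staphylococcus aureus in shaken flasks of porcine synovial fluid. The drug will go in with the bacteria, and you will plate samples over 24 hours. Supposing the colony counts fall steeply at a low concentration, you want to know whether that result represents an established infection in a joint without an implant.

Kill curves usually start with freshly suspended cells, which leaves out the microscopic aggregates and visible clumps found in infected joints. In shaken bovine synovial fluid, S. aureus forms these in succession within hours, and postponing the dose by six hours typically raises the inhibitory concentration severalfold. If porcine fluid in flasks acts similarly, your curve could flatter oxacillin.

Outcomes are not uniform across labs, so track aggregate size by microscopy in your own drug-free flasks. If both sizes develop, start a curve at each, alongside fluid and broth dosed at inoculation, all at matched loads. Before plating, sonicate samples for 5 minutes at 45 kHz, then digest with 100 µg/ml proteinase K for 30 minutes at 37°C. Confirm dispersal by Gram stain, because leftover clumps lower the count.

A user asks, "Is it the clumping that protects them, and would you advise differently if it weren't?"

Clumping is a likely cause, although the cells' growth state could be responsible instead. Immediate dosing misses both possibilities, so add the later curves either way.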